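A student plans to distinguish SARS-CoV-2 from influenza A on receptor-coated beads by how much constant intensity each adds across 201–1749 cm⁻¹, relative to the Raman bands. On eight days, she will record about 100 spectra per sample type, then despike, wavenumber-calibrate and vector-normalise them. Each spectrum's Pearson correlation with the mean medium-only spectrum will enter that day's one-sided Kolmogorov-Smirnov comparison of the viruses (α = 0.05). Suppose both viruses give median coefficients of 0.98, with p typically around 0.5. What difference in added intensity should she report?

It helps to follow a constant addition through her processing. Write a spectrum as the band pattern plus a constant, c. Despiking and wavenumber calibration leave c in place. Vector normalisation divides everything by one number, so the ratio of offset to band height survives. Pearson correlation then subtracts the spectrum's mean, which removes c exactly, and divides by its standard deviation, which cancels the normalisation factor.

Two spectra with the same bands and very different offsets therefore have identical correlations with the medium reference. The loss is complete, so the Kolmogorov-Smirnov test never receives the quantity she wants to compare. A brighter background could lower the coefficients indirectly through shot noise, as could a sloping background through its shape, but neither measures the constant. Medians of 0.98 and p around 0.5 are compatible with either equal or substantially different offsets.

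She should not report any intensity difference from these results, including zero or an upper limit. She can say only that this test detected no difference in how closely the mean-centred spectra resemble the medium. The same recordings can still answer her question, provided she does not baseline-correct them. She should fit each spectrum as a scaled reference plus a constant, take the constant divided by the scale factor, and report the between-virus difference with a confidence interval across the eight days. Uncentred cosine similarity would also respond to the offset, but the fit gives its sign and size directly.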